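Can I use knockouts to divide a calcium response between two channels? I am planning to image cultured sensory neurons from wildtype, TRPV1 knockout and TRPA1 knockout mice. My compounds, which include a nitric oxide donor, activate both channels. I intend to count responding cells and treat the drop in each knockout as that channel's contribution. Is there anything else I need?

Best answer: Add acute blockade, because a knockout can also impair the remaining channel. With the donor SNAP, TRPV1 deletion can almost erase TRPA1 responses that a TRPV1 antagonist mostly spares, even while mustard oil still works. Support is limited and findings vary: lidocaine and hemin still activate many knockout neurons. Pilot each compound, therefore, measuring amplitudes and counts. Compare TRPV1 knockouts with wildtype cells given 1 µM BCTC three minutes beforehand. If only deletion removes a component, suspect weakened TRPA1, and see whether PKA and PLC sensitization restores it.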